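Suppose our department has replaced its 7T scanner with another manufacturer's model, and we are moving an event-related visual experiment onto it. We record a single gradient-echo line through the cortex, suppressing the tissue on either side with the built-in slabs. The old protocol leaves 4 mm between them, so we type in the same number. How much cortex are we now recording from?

Possibly several times that width, because thick slabs have soft edges. Some systems give roughly 7–9 mm at that setting, while others need overlapping slabs to get there. So measure yours. Turn on phase encoding, keep the functional timing, and start at or just above +4 mm. Reduce the gap stepwise, measuring width and centre signal against an unsaturated image. Continue into overlap only while enough signal survives, because narrowing also saturates the line itself. If you really need 4 mm, program thin, sharp inner bands backed by thick outer ones.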